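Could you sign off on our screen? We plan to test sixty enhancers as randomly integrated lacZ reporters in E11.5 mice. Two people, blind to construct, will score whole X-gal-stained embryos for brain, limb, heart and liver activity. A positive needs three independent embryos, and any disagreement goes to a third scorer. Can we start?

All your scorers will share one outside view, and extra scrutiny comes only when they disagree. If a signal blends into the colour of its surroundings, or merges with one nearby, everyone can make the same mistake confidently, and no review is triggered.

The liver is your vulnerable call. Its staining can be overlooked or assigned to the heart even in clear-looking embryos, probably because it is naturally coloured and lies immediately below that organ. Enhancers active in both could be unanimously recorded as heart-only.

Add a sectioning stage first, and choose embryos for it regardless of doubt. With sixty constructs, prioritise the heart positives and those accessible in fetal liver, erythroblasts included. Embed through ethanol and paraffin:alcohol mixtures, leaving out xylene because it can remove the blue product. Cut 5 µm sections through both organs and require stain within liver cells on two or more. When a new liver domain appears, section further embryos to meet your rule of three. Enter every unsectioned liver negative as "not detected in whole mount".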